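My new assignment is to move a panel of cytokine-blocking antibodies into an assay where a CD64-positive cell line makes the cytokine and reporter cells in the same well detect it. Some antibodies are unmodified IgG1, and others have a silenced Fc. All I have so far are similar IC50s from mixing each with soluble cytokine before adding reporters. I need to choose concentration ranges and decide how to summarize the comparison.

What changes for an antibody in these wells? It loses the chance to bind in advance and has to keep intercepting cytokine released right beside the reporters. That is probably a harder job, so I cannot treat the silenced antibodies as an unchanged reference. I should expect their IC50s to climb about tenfold. The unmodified ones can sit on CD64 at the source, which should keep them around their soluble values. Predicting that they improve while the others stand still would put all my estimates too low.

I will first get baselines in conditioned medium. Then I will allow 5-20 times baseline for silenced antibodies, start 100-fold above the upper estimate, and run twelve threefold dilutions. After fitting complete curves, I will divide each co-culture IC50 by its own baseline. A ratio between formats alone would hide which one moved.

Support for this pattern is limited to IL-23 and one producer line. I can probe the explanation by blocking CD64, which should push the unmodified antibodies toward the silenced values.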